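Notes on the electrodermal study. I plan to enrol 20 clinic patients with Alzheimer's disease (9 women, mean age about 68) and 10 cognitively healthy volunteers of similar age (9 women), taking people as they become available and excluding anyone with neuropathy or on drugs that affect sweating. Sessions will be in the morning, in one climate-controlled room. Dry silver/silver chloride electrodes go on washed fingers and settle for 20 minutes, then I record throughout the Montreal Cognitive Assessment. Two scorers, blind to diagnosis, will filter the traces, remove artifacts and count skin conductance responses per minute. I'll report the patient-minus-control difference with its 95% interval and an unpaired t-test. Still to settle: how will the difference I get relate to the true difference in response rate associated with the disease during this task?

Your groups differ in sex composition, with 45% women among patients and 90% among controls. The resulting bias is that 45-point gap multiplied by the sex difference in response rate. Sex effects on response counts are generally modest and vary in direction with the task. Allowing roughly 10–20%, at perhaps six responses per minute, gives a bias of 0.3–0.5 per minute.

Compare that with sampling error. With a between-person standard deviation of roughly three responses per minute, your difference has a standard error near 1.2 and a 95% interval of about ±2.4. Men and women would have to differ by nearly half the mean rate for the bias to equal even one standard error, which is unlikely.

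Timing could also matter, since patients may take roughly 15 minutes against the controls' 10, allowing more habituation. However, each new item renews the demand, and counting per minute removes the direct effect of duration, so I expect little distortion. Counts should not saturate either, as responses become hard to separate only at around 20 per minute.

Your difference should therefore be a reasonable, approximately unbiased but imprecise estimate of the true disease-associated difference during this task, in people meeting your criteria. Chance will typically move it by about one response per minute in either direction, more than recruitment is likely to. Go ahead and report the interval, with the women-only comparison (nine against nine) as a rough check, and remember that a nonsignificant result would not exclude a moderate effect.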